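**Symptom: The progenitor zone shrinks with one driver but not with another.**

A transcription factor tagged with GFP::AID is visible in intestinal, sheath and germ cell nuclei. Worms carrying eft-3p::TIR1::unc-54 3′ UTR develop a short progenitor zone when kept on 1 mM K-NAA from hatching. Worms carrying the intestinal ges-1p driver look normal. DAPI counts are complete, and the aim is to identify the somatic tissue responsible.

**Possible cause:** No somatic tissue need be responsible. Although designed for the soma, eft-3p::TIR1 can also remove much of the germline protein during long treatments. This rests on one target and reports differ between laboratories, so test your strain before trying more tissues.

**First check:** Repeat the same treatment and image GFP at the stage you counted. Focus midway through the gonad using a separate germline marker, and average three distal areas. Calculate (test − background)/(reference − background), taking background from untagged animals with driver and marker, and the reference from tagged animals lacking TIR1. Measure each driver on and off auxin, because some degradation can occur without it.

**Next check:** Run sun-1p::TIR1 (germ line) beside ges-1p and lim-7p (sheath), with the same imaging.

**Interpretation:**
- If sun-1p shortens the zone, the factor has a germline role.
- If sun-1p depletes at least as deeply as eft-3p without effect, germline loss alone is insufficient.
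- If a somatic driver shortens the zone while germline GFP persists, the action is non-autonomous.

Confirm by comparing germline-restricted with whole-animal RNAi.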